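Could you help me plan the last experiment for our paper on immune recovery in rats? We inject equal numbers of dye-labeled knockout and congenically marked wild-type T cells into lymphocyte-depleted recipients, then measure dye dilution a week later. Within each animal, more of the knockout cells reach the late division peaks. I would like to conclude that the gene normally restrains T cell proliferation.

Add rats receiving wild-type littermate cells plus your marked reference cells, alongside equally many receiving your current mix. Keep the reference preparation, markers, ratio, dose and depletion identical. Your knockout might consume scarce cytokines and slow its neighbors, creating a gap with little acceleration of its own.

Compare highly divided fractions between groups, knockout against littermate and reference against reference, with confidence intervals across rats. The first comparison tests your claim under competition, and the second measures neighbor suppression. The precedent is one receptor in mouse B cells, so check whether any shift recurs in your rats.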